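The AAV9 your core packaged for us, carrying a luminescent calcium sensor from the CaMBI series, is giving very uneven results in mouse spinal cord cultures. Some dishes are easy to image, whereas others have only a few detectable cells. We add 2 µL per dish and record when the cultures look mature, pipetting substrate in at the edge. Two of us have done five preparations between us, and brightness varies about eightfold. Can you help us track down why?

My best bet is uneven expression, since a fixed 2 µL ignores cell number and expression time. Compare the sensor's fluorescence in bright and dim dishes at high magnification: matching differences implicate expression, while similar, diffuse fluorescence implicates substrate delivery. Puncta suggest too much expression, since Orange CaMBI 110 can aggregate, leaving cells fluorescent but barely luminescent and unresponsive.

1. Standardize plating density and dose by vector genomes, testing 10,000, 100,000 and 500,000 per cell. Premix virus in medium and use single-use aliquots.
2. Fix the schedule, for example infecting on day 5. At very high doses, try recording four days later, as puncta can be widespread a day after that. Your dose and variant may allow longer, so check daily and choose a day when fluorescence is still diffuse.
3. Replace edge pipetting with an exchange into freshly premixed substrate, and image after a fixed delay.

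Sort your existing results by preparation, operator and days since infection, then both process sister dishes from one preparation. If healthy cultures remain sparsely labeled, send us the lot number so we can review the titer and discuss AAV1 or AAV-DJ, which often work better in culture.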